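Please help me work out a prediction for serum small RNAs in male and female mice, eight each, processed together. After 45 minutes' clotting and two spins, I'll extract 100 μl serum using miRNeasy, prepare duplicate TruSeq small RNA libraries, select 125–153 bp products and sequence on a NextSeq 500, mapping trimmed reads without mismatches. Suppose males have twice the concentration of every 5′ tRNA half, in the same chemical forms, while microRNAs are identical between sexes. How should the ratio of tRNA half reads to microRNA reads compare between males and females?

I'll start with what sets a read count: the concentration of an RNA, multiplied by its chance of surviving extraction, ligation, reverse transcription, size selection and mapping, and scaled by library depth. Depth cancels when I divide tRNA half reads by microRNA reads within a library.

My first concern is that the kit could decide which class dominates. TruSeq needs a 5′ phosphate and a 3′ hydroxyl, whereas many 5′ halves end in a cyclic phosphate, and modified bases can cause stops or mismatches that lose reads. Another protocol could therefore give a very different ratio. But to change the comparison, those efficiencies would have to differ by sex. With the same sequences in the same chemical forms, they cancel.

Next I wonder about the size window. Adapters add roughly 120 bp, placing halves of 30–35 nucleotides around the upper cut. I could lose a good share of the longer ones, and small differences in cutting could add scatter. Again, the expected fraction lost is the same in both sexes, and pooling indexed libraries before selection would keep it especially consistent.

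Could the extra halves saturate ligation? From 100 μl of serum I'd roughly expect a picomole or less of small RNA, so adapters should be in excess. Competition for shared reagents or sequencing space would also tend to affect both classes together, leaving their ratio largely intact.

I therefore predict that the ratio of tRNA half reads to microRNA reads will be about twice as high in males, whatever its absolute value. For illustration, 1:1 in females would become 2:1 in males. The microRNA share of those reads would then fall from 50% to 33%, even though microRNA concentrations are identical.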